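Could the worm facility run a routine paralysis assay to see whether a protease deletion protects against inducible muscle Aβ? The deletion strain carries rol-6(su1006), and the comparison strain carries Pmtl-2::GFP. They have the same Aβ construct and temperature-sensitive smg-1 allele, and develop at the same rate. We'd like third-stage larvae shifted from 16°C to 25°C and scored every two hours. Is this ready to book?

With a mutant we would normally ask whether slow growth leaves it younger at induction, but your equal developmental rates settle that. What remains is that the deletion coincides with a change of transgene marker. Such markers are easily treated as inert, yet any influence they have is counted as part of the genotype under study.

In this assay, Roller strains paralyze later than intestinal GFP strains with the same construct, surprising as that is for worms with a movement defect. The reason hasn't been established. Your deletion could thus appear protective while doing nothing, and we have no dependable figure to subtract.

Please hold the booking until both strains share a marker. The best reference is the Roller Aβ parent of your deletion strain, with the same array and smg-1 allele and an intact protease gene. A Roller without Aβ won't serve, because it has no Aβ paralysis to time. Once we have the pair, we'll pilot the onset, score three populations totaling over 100 worms per genotype in each of three runs, and report the within-run difference in time to 50% paralysis between the two Rollers.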